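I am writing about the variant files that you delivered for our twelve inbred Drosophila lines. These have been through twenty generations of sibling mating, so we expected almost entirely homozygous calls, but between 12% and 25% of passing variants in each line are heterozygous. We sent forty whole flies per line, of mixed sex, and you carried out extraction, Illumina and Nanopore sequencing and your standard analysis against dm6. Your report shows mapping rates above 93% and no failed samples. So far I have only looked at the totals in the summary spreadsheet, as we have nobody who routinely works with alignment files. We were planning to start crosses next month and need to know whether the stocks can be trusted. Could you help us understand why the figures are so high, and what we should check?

The likeliest explanation is that parts of the genome are still segregating, with calling errors adding to the total. The figures alone do not mean that your stocks are compromised. Twenty generations of sibling mating should theoretically remove about 98.6% of the original heterozygosity, but flies often retain much more because inversions and recessive harmful alleles keep large regions from becoming fixed. This is well documented in the Drosophila Genetic Reference Panel.

The errors would come mainly from repeats, heterochromatin and the Y chromosome, where misplaced reads look heterozygous, and from Nanopore indels. Also, in a pool of forty flies, a heterozygous call only means that both alleles appeared among the reads. A less likely cause is mixing, either between stocks or during our processing.

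The quickest check needs the alignments, so it is one for us to do. We should keep Illumina-supported SNPs at normal depth in uniquely mappable parts of the five major arms, then plot heterozygosity and allele fractions along each arm. If the figure drops to a few percent, the excess was technical and you only need refiltered files. Long heterozygous blocks that differ between lines, with clean sequence elsewhere, would indicate real residual variation. Heterozygosity throughout the genome, especially with alleles matching another line, would suggest mixing, and fresh flies would show whether the stock itself is affected.

Meanwhile, please send us the loci or chromosomes that matter for your crosses, and freeze about ten flies per line individually. PCR and Sanger sequencing of those flies can settle any doubtful region.

I would keep planning for next month. Lines that are fixed in your regions of interest should be usable for crosses involving those loci. Otherwise, use single-pair crosses with genotyped parents, or choose the cleanest lines if the whole background matters. Balancers can make a chromosome homozygous, but that takes several generations and fails if it carries a recessive lethal.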